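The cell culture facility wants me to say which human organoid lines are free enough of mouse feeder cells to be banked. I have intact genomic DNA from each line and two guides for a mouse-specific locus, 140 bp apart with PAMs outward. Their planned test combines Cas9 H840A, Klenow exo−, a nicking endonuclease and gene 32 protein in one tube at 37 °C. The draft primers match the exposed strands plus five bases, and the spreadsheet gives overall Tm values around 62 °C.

A strand started at one Cas9 site apparently ends at the border of the other, because Klenow cannot clear the bound protein. The draft partner primer would hold that strand by just five bases, with gene 32 protein working against it. The listed 62 °C tells me nothing about that contact. Copying could stay linear, and I would approve contaminated lines.

So the banking decision starts with new primers. I will leave the nicking-site tails and 16-base flap matches alone and extend each 3′ end into the region between the protospacers. I will stop when that extension by itself has a nearest-neighbor Tm over 50 °C, probably after 15–25 bases. On the map, I will end each first product at the far protospacer's inner boundary and recheck the overlap.

Since the stalling is an inference and the cutoff a working rule, I will spike mouse DNA into clean human DNA to find our detection limit, using an internal probe and a no-Cas9 control. Only then will I report negative lines, with that limit stated.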